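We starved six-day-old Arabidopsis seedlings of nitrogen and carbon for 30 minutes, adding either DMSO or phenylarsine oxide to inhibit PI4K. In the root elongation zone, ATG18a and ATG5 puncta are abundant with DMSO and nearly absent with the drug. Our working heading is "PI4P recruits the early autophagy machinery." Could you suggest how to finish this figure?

ATG proteins can look cytosolic while remaining on membranes, or even building up there, because tiny scattered structures do not outshine the background. Your heading may therefore name too early a step.

Repeat the exact treatment, adding unstarved controls. Homogenize roots in cold sucrose buffer without detergent, clear twice (1,600 × g, 15 minutes), save lysate, and collect membranes (137,000 × g, 20 minutes). Probe all fractions for ATG18a, ATG12–ATG5, PIP2;7 and soluble UGPase. Express each pellet's ATG/PIP2;7 ratio relative to DMSO. Alongside, resolve ATG8–PE on a 13% gel with 6 M urea, using atg5 extract to identify it.

Keep recruitment or retention as your explanation only if the pellet loses early proteins while totals hold. If they stay and ATG8–PE drops, propose a block after association, at or before lipidation. If both stay, consider defective assembly.

Check for aggregation by flotation. Phenylarsine oxide has other targets, so evidence from it alone is thin. Verify viability, confirm PI4P loss with a reporter, and repeat the fractionation in a kinase knockdown.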